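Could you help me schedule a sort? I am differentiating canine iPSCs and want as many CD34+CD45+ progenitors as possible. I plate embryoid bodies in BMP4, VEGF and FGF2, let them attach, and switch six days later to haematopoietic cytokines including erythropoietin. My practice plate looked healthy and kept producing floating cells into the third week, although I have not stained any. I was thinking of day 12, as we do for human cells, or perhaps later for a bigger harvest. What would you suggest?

Aim for day 7. Day 12 is likely to be about five days too late. In these dog cultures, CD34+CD45+ cells are most evident on days 6–7, when detachment is just beginning and the new medium has hardly had time to act. They can be absent by day 9, so even testing days 9–15 could miss them. Your abundant later cells were probably largely erythroid.

1. Call the plating date day 0, with aggregation on day −1. Book day 7, and use day 6 as your fallback.
2. If you can, run a pilot with CD34/CD45 staining on each of days 5, 6, 7, 8 and 9. Measure the floating and attached fractions separately. Multiply viable cells per well by the proportion positive for both markers, and pick the best day.
3. If you have just one appointment, start cultures on three consecutive days so that they reach days 6, 7 and 8 together. The right moment should fall about a day after you first see round cells.
4. At the day 6 switch, spin down the floating cells and put them back. At harvest, combine the suspension with the gently dissociated attached layer, unless your pilot favours one fraction. Both measures are precautions that have not been optimised.
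5. Gate on live singlets, then require both markers. Either one alone lets in other cells, endothelial-like for CD34 and more differentiated for CD45.
6. Increase your harvest by starting more wells, since extra days will lose the population.
7. Put some cells into methylcellulose and read the colonies 14 days later. Expect mainly small erythroid colonies, with some macrophage and mixed ones. Report the cells as primitive-like progenitors, because these markers do not prove definitive stem cell identity.

The evidence covers one protocol and apparently one line, and sorted yields are not established, so your pilot is worth doing. Map the window again if you move to stromal co-culture, omit erythropoietin, or use Wnt activation with Activin inhibition.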